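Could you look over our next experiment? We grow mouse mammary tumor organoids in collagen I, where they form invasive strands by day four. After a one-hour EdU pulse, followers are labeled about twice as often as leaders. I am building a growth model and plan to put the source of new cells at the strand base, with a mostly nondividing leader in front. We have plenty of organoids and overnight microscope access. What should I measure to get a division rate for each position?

Hold off on placing that source. Cells in strands swap positions, and those in G2 tend to move forward. A follower that takes up EdU may be a leader when it divides, which can erase or reverse a gap like yours. The outcome depends on the steepness of the S gradient, the drift speed, and the length of G2.

Begin with fixed organoids, numbering cells from the tip. Count EdU-positive cells as S, phospho-histone H3-positive cells as M, and Ki-67-positive cells as cycling. G2 cells have cytoplasmic cyclin B1 but lack phospho-histone H3. Don't substitute two-color FUCCI, which lumps together the very phases you need to compare.

Your most informative plot is G2/S against rank, with M/Ki-67 beside it. Both should be horizontal if positions are fixed and phase lengths uniform. Climbing toward the tip points to drift. Your provisional division profile is the raw mitotic fraction.

Next, run EdU pulses spanning 15 to 120 minutes, fixing straight away. G2 cells carrying label are young and should roughly mirror S, while unlabeled, older ones should have gathered in front. Allow for some late S cells among the youngest.

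Use your overnight sessions to measure divisions per cell-hour at each rank. Those are the rates you need, and prolonged mitosis cannot inflate them. Also trace around a hundred cells backward from division and average their signed velocities relative to the moving tip. Look for forward motion confined to G2.

Then give each phase its own equation: ∂ρ/∂t = D∂²ρ/∂x² − ∂(Vρ)/∂x + entry − exit. Here ρ is the phase fraction and x is distance behind the tip. Tracks supply D and V, including an extra negative G2 velocity. Phase durations supply transition rates, and each mitosis returns two cells. Fit local cycle entry to your EdU data and test the predicted mitoses against your counts.

The evidence for drift is mixed, so include it only if your tracks show it.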